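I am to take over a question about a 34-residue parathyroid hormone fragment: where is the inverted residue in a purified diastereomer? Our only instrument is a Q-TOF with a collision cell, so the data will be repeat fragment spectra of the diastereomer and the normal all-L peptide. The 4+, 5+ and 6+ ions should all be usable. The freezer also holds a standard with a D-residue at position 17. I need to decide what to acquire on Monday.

Inversion changes no masses, so I am relying on intensities, and a beautiful sequence ladder promises me nothing. With HCD of liraglutide, central D-residues raise nearby doubly charged y ions from the 4+ precursor, while the equally complete 3+ ladder does not reveal them. Nobody knows why the charges differ. Transfer to this peptide and a Q-TOF is untested, so I cannot simply borrow 4+.

Monday therefore belongs to the position 17 standard. I will run it against all-L at each of my three charges over a range of collision energies, with separate all-L runs as a control. From 20 spectra apiece, I will match b and y ions within 10 ppm, keep their charges distinct, scale each to the summed matched intensity, and t-test the differences. A useful setting changes a fragment near residue 17 while that fragment holds steady between controls.

Any site I later propose needs its own synthetic epimer, and a featureless comparison excludes nothing. The unknown gets run only if a setting passes. Otherwise I will take it to another technique.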